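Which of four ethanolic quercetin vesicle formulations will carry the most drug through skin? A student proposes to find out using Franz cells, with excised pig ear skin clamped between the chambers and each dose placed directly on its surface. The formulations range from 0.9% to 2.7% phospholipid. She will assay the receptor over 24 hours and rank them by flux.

1. When can the barrier in a Franz cell give a misleading order of formulations?

The risk arises when release from different vesicle compositions is ranked through a synthetic membrane. Nylon slows a lipid-rich quercetin formulation to about a third of its rate through PTFE, even though dissolved quercetin crosses the two at much the same speed. Delay added by the membrane then passes for sustained release.

2. Does that concern apply to her experiment?

It does not. Her doses go straight onto skin, so neither nylon nor PTFE lies between donor and receptor. If the skin lets drug through more readily from one formulation than another, that is the very difference she wants to measure. Comparing synthetic membranes would add nothing to this ranking.

3. How should she proceed?

She should check skin integrity and run each formulation in replicate as usual. She then plots cumulative drug per unit area against time, corrected for sampling, and takes the slope of the linear portion as flux. She should rank the four on those skin fluxes, as planned.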